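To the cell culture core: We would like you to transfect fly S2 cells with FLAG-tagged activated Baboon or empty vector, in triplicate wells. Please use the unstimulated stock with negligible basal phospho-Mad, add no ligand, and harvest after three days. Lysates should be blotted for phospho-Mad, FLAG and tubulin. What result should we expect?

Thanks for the details. Your construct adds a large amount of one receptor without increasing a partner that it shares with another, and such an imbalance can silence the resident pathway. In the larval wing pouch, activated Baboon actually reduces phospho-Mad, probably by tying up Punt, which the BMP receptor Thickveins needs to maintain the normal signal.

For that to pull a reading down, however, there must be an existing signal to lose. Your cells start with almost none and will receive no ligand. The blot will therefore reflect Baboon's own output, and in cultured cells that includes Mad phosphorylation.

Expect a faint or absent phospho-Mad band with empty vector and a stronger one with activated Baboon. We'll set up the wells exactly as requested.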